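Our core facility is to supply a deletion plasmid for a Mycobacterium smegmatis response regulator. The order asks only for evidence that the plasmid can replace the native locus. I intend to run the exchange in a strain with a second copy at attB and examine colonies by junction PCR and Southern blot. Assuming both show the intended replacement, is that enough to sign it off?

Make sure your PCR and blot distinguish the native locus from the attB copy, using primers outside the homology arms and a diagnostic digest. A correct replacement there is all you need.

The second copy becomes a concern when someone infers essentiality because deletions appear only in its presence. Such mutants can survive without it, so that claim calls for trying an empty-vector swap. Your order concerns only whether the construct replaces the locus, and deletion in a merodiploid proves that. Record the host strain and sign off the plasmid.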